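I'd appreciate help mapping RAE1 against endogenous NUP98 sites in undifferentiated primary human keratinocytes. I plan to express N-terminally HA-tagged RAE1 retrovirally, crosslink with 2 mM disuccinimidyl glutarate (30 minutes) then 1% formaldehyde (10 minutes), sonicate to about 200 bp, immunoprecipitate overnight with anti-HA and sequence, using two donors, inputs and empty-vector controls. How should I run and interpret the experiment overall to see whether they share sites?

RAE1 contacts chromatin indirectly, so your dual crosslinking is appropriate. Could the tag keep it from binding NUP98? It would have to disrupt the RAE1 beta-propeller or block the surface that grips NUP98's GLEBS motif. HA is only nine residues, added to a terminal extension outside the propeller core, so that is unlikely. Lost binding would also tend to reduce overlap, and would hardly create matching peaks. I would keep the construct.

The comparison needs an endogenous NUP98 map from the same cell state, ideally anti-NUP98 ChIP on the same chromatin preparations. Keep cultures subconfluent and undifferentiated, aim for modest HA-RAE1 expression, and check fragment sizes, since dual-crosslinked chromatin shears more slowly. Roughly 30–40 million reads per library is a reasonable target.

Call peaks against each donor's input, remove blacklisted regions and peaks seen in the empty-vector HA pull-down, and retain those reproduced in both donors. Report overlap in both directions, and plot RAE1 signal centred on NUP98 summits so that peak thresholds don't hide weaker shared sites. Compare the overlap with that at regions matched for accessibility and promoter content, since unrelated factors often coincide at open chromatin.

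If both donors show HA-RAE1 enrichment centred on NUP98 peaks, well above the matched background and absent from empty-vector cells, you can conclude that RAE1 and NUP98 share those sites in undifferentiated keratinocytes.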